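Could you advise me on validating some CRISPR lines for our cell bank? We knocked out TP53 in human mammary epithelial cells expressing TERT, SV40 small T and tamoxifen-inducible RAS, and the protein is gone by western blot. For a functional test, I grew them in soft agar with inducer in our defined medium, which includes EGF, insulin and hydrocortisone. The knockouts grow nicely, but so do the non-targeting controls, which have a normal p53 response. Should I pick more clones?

Keep your clones and change the first three days of the assay. Constant exposure to those supplements can let p53-intact cells form colonies, so new knockouts would face the same high background.

1. Grow the lines without inducer and rinse them in unsupplemented medium.
2. Embed them in 0.35% agar over a 0.6% base. Put inducer in both layers and the overlay, but leave EGF, insulin and hydrocortisone out of everything.
3. Restore all three on day 3, using equal volumes across wells. Renew complete medium and inducer every two to three days, and score at around three weeks.
4. Run your present schedule and uninduced wells in parallel, because support for this timing comes from shRNA in a single mammary system.

You are looking for sparse control colonies beside plentiful knockout colonies. If controls persist, check for pituitary extract or serum and extend the withdrawal. If everything fails, check viability and shorten it. State the temporary deprivation on the validation sheet, as the difference may partly reflect stress tolerance.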